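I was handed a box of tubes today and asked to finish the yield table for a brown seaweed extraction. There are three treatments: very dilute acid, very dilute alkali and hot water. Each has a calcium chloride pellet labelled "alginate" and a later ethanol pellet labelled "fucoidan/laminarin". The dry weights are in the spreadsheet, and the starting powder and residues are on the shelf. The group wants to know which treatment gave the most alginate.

Those labels only tell me which reagent was added. Under the mild treatments, most alginate probably stays bound in the cell wall, yet calcium still produces a pellet, sometimes richer in fucose than in mannuronic acid. I could be several times too high, perhaps ten. Since purity changes with treatment, even my ranking could be wrong.

So I need compositions first, including for the ethanol pellets, where alginate that calcium missed may have landed. I'll confirm that the pellets were washed, hydrolyse some of every solid in sulfuric acid, and book the anion-exchange instrument for both uronic acids, fucose and glucose. A known alginate will go through too, to show what hydrolysis destroys. I also want ash values.

With M and G as recovery-corrected mass fractions of mannuronic and guluronic acid, my percentage yield is 100 × pellet mass × 0.907 × (M + G) ÷ dry seaweed mass.

Could I just apply a typical purity? No, the evidence is too sparse. Until my own results arrive, that column will read "CaCl₂-precipitated solids, alginate content undetermined".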